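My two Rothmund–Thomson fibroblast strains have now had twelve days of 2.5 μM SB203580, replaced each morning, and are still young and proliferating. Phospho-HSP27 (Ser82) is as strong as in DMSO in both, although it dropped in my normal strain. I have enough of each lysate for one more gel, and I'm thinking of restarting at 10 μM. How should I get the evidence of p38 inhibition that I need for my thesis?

Stay at 2.5 μM, because p38 may already be blocked. Rothmund–Thomson cells can retain Ser82 phosphorylation when normal cells lose it, probably through another kinase, though few strains have been examined.

Spend that gel on total MK2, which p38 phosphorylates directly. Load each DMSO sample beside its treated partner and resolve 45–50 kDa carefully. If the DMSO doublet loses its upper, activated band with drug and keeps the lower, you have your evidence, whatever HSP27 shows. A surviving upper band calls for checking drug and dosing, while no doublet in DMSO leaves the question open.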